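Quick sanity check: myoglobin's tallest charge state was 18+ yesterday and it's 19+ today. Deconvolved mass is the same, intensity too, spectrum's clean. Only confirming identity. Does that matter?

No, it doesn't matter. With the same deconvolved mass, the same intensity and a clean spectrum, your identity check stands, provided that mass is the one you expect (about 16,951.5 Da average for horse apomyoglobin).

Denatured myoglobin gives a broad envelope in which neighbouring charge states are often nearly equal in height, so it takes very little to change which is tallest. Small differences in acid content, organic solvent, spray position or gas flow will all do it. The charge state only determines where the protein appears on the m/z axis, and deconvolution accounts for that.

There's no need to rerun or retune. Record the measured and expected masses and carry on. For day-to-day comparisons, use mass error and intensity summed across the envelope, since both are steadier than the tallest peak.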